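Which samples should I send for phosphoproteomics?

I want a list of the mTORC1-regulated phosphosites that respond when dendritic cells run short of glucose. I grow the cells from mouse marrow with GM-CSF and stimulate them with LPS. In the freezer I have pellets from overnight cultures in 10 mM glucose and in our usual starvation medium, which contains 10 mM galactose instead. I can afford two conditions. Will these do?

Make new samples first. In galactose, these cells respire enough to keep AMPK quiet and mTORC1 working, so your list could miss the very sites you want. Loss of HIF1α would not validate the pellets, because it disappears even while mTORC1 is active.

After 8 hours of LPS in normal medium, wash the cells and divide them between 10 mM and 0–2 mM glucose, with dialysed serum and no replacement sugar. Collect about 20 hours later. Submit that pair once aliquots show good viability, increased pACC and reduced pS6K in low glucose.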